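# Purifying marine picocyanobacteria on filters

Marine Synechococcus and Prochlorococcus colonies from pour plates often carry heterotrophic bacteria, so weeks of cloning can leave a culture contaminated. Some strains yield clean colonies when spotted on a filter over agar containing live helper bacteria. This method is workable, but isn't shown to outperform pour plating or liquid dilution.

1. Check for contamination by inoculating marine broth alongside a sterile-medium control and looking for SYBR Green-stained cells lacking chlorophyll by flow cytometry. If none appear and the broth stays clear for three days, plate only if you need clones. Otherwise, ensure heterotrophs are below 50% of cells, ideally below 10%, passaging during exponential growth if needed.
2. Prepare 0.3% low-melting-point agarose in seawater with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate. At 35°C, add a helper such as Henriciella at 100,000 cells/mL, then pour.
3. Lay a 47 mm, 0.2 µm polyethersulfone filter on the set agar. Immediately apply twelve 10 µL spots at 125 cyanobacteria/mL. Separately, prepare denser spots, up to undiluted, and a pour plate as controls.
4. Dry the spots completely for 30–60 minutes in a laminar flow hood. Seal and incubate upright for four to six weeks; dense spots should show within two.
5. Pick many colonies from the most dilute spots, where they probably arise from single cells, each into 200 µL of Pro99. Test 20 µL in 180 µL of marine broth. Confirm clean picks by flow cytometry once grown, and again after scale-up.
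6. Replate contaminated picks; a second round can succeed where the first fails.

The filter may pass the helpers' chemical support while its dried surface stops contaminants from swimming to colonies, but this isn't established. Purity could instead come mainly from diluting contaminants away while keeping helpers out of the pick. The steps apply either way.

The method purifies several Synechococcus strains, but clean Prochlorococcus clones are established only for clade LLIV. MIT1223 and MITS9509 remain contaminated after one round, and MIT9312 grows on filters only undiluted. Coastal seawater prefiltered at 0.8 µm also yields Synechococcus colonies, which still need screening; open-ocean success isn't established.

Ordinary pour plating suffices for already clean strains that form colonies without helpers. When purity doesn't matter, it also suits MED4 and NATL2A, which fail on filters over Henriciella. Keep SS120 and MIT9211 in liquid, because they fail on these filters and grow poorly in agar.

For other contaminated strains, try filter plating. If only dense spots or pour plates grow, first try another helper, ideally from the original culture, though this remedy isn't established. If that fails, or nothing grows, switch to liquid dilution.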